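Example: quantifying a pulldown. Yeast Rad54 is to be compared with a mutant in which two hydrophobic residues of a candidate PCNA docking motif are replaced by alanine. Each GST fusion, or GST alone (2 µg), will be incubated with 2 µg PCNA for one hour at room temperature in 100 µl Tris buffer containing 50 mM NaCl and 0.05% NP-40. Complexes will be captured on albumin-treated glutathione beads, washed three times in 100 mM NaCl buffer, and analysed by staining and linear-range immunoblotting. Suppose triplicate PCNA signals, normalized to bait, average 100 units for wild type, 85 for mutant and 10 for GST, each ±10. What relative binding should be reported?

Let's start with what the GST control removes. Subtracting its signal gives us 90 for wild type and 75 for mutant, so the ratio is 75/90, or about 83%. Carrying through the three uncertainties as independent errors gives roughly ±15 percentage points.

Does that background really apply to both fusions? GST is about a fifth of their size, so equal masses contain different numbers of molecules, and normalizing to bait may scale its background imperfectly. But if the true background were zero, we would get 85%, and if it were 20, we would get 81%. It would have to reach about 70 to bring the mutant down to half. The two fusions themselves differ by only two residues, so their staining and capture should cancel well.

Now we ask whether the mild conditions flatter the mutant. We have roughly 0.15 µM bait and 0.2 µM PCNA trimer. If binding were very tight, both baits could be nearly saturated, and a severalfold affinity change would not show proportionally. Low salt could also strengthen electrostatic contacts shared by both proteins. However, PCNA is in only slight excess, and three washes at 100 mM NaCl give a weakened complex time to dissociate. Removing two hydrophobic anchors from an essential docking motif would normally cause a large loss, whereas our mutant remains far above GST. A modest affinity change could be hidden, but we have no particular reason to suspect a large one, and it would not alter the retention we measured.

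We should report mutant binding as about 83% of wild type, roughly ±15 points, after background subtraction under these conditions. The mutant retains most or all of its PCNA binding, with no clear reduction at this precision. The two residues are therefore not required for the interaction in this pulldown, and the percentage describes PCNA recovered rather than a ratio of affinities.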